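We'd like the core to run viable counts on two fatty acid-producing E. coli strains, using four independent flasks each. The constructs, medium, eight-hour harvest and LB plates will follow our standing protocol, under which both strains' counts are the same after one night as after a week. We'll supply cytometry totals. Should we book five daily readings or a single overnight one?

Variation between flasks is the usual concern, but your four independent cultures cover that. A single reading raises another, because a cutoff that precedes a slow response makes it look absent. In urinary tract tissue infected with BK virus, APOBEC3 defence enzymes appear at around three weeks, so earlier staining misses them. Likewise, stressed producers can add colonies for about five days, at strain-specific rates, and an early count can shortchange the better survivor. That is why unfamiliar strains need recounting to a plateau.

This bias requires colonies that have yet to appear when we count. Under your exact conditions, a week adds none, so both strains reach their plateau by morning. Book the single overnight reading. We'll count plates bearing 30–300 colonies and divide CFU/mL by your totals.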